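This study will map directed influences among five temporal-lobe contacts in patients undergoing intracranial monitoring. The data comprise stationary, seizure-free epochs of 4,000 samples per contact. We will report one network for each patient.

Every network will be estimated twice, by surrogate-tested partial directed coherence (PDC) and by partial mutual information on mixed embedding (PMIME). Phase randomisation does not protect PDC from the widespread false edges that a few nonlinear interactions can create. A large excess of PDC edges with poor overlap will therefore put that entire network in doubt. PMIME will take precedence for nonlinear coupling, except in frequency-specific cases, where neither is dependable and we will draw no conclusion. As laboratories have reached differing results, we will benchmark both on comparable synthetic epochs with known wiring.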